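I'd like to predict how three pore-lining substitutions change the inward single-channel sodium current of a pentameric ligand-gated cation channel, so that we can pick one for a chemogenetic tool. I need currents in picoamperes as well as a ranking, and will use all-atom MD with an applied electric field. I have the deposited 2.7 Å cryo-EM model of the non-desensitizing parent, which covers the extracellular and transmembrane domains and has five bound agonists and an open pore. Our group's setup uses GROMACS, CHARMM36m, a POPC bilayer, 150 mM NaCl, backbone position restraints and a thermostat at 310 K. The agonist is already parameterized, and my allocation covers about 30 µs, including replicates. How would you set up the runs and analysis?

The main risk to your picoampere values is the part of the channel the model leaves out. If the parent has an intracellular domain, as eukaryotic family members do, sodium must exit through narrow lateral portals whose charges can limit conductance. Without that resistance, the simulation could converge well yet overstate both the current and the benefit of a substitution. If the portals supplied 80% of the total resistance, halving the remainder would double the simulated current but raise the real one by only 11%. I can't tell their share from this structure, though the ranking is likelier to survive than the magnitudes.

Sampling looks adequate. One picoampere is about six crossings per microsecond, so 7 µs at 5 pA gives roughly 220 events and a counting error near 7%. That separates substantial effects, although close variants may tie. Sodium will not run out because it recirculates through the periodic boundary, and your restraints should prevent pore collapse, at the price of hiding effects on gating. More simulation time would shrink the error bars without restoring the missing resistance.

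Could the setup also add a resistance that the real channel lacks? Any narrow entrance held rigid would mask your substitutions in the same way. Nothing stated identifies one, and it had to be found experimentally. The deposited extracellular domain can be too compact, pinching the side openings that admit most ions and lowering inward current despite an open pore. Loosening takes many hundreds of nanoseconds, although support for this remedy is limited.

I would spend 4 µs on four zero-voltage parent runs with the backbone released and agonists lightly held. Pick two late, still-open frames after the side openings have stabilized, and use these as restraint references for the parent and mutants. Divide 24 µs among them in triplicate at −200 mV, converting net sodium crossings to current. With the remainder, run deposited and relaxed parents at both polarities, where selective recovery of inward current would suggest an entry bottleneck. Report approximate picoamperes alongside the measured parent value, since any intracellular resistance is still missing.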